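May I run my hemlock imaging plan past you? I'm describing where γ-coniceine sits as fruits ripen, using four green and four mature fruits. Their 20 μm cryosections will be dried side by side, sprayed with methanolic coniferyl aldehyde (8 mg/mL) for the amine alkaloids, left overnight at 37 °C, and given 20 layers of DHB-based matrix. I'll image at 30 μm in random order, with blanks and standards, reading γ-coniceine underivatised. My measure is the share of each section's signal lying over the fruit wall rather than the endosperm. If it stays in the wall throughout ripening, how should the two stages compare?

Coniferyl aldehyde tags amines, while γ-coniceine, a cyclic imine, stays largely untagged and soluble in methanol. So could the spray carry it into the endosperm? That would need a liquid film lasting long enough for it to travel. A fine methanol mist dries within seconds, as do thin matrix layers, and overnight the sections are dry, leaving little means of lateral movement. I'd expect blurring of roughly tens of micrometres, a pixel or two, in a fruit a couple of millimetres across. That could soften the boundary, but you're summing over whole tissues, and both stages get the same treatment. Some free base may evaporate at 37 °C, though that mainly costs signal, and a proportional loss cancels in your ratio.

If it stays in the wall, then, both stages should show a high and similar wall share, with only a thin fringe over the adjoining endosperm. The mature fruits may well be dimmer overall as γ-coniceine is converted to coniine, but your measure should change little. I'd run it as planned.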